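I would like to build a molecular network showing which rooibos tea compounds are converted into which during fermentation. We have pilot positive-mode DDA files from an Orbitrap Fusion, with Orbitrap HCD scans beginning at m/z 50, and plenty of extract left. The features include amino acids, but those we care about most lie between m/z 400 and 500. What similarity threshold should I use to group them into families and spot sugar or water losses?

A network's links come from shared fragments and mass differences, so they depend on which ions reached the detector. On a Fusion, HCD ions heavier than around five times the first mass are often underrepresented. Starting at 50 suits a Q Exactive, but here it may suppress much of what lies above 250, including your sugar and water losses. Relatives can then separate while common small fragments link unrelated compounds. No threshold restores missing peaks, so settle the acquisition first.

1. Draft a method with the first mass fixed at 85. This is the change likely to help most, although the value is only a practical compromise.

2. List the heaviest fragments you need. A start of 85 covers up to roughly 425, without a sharp cutoff. For a water loss near 480, dividing by five suggests trying about 96.

3. Decide whether amino acid fragments at 70, 72 and 84 matter. If so, validate an additional run from 50, restricted to precursors below 250.

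4. Confirm the effect before reacquiring everything, because findings differ among laboratories. Run valine, luteolin and orientin with starts of 50, 70, 85 and 100, keeping collision energy and ion filling constant. If the absolute signals of large fragments and surviving precursors climb with the start, the range was responsible. Select the lowest value that holds on to what you need.

5. Optimize fragmentation only after that. Begin with normalized energies stepped through 10, 30 and 50%, and look for a residual precursor at 15–45% of the base peak.

6. Examine mirror plots against reference spectra within their common mass range, judging the heavy compounds separately.

If the heavy ions recover, rerun your extracts and build the network from the new files. Then choose a threshold that connects standards you know to be related while keeping unrelated ones apart.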